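How can a heart lose its pacemaker cells and appear to have gained more? In zebrafish, a standard pacemaker reporter also marks cells of the heart's outer coat. Remove two genes, nr2f1a and isl1, and those cells crowd onto and into the atrial wall, imitating an expansion of the missing tissue.

Something similar awaits people who sort dopamine neurons from adult mouse midbrain with Pitx3-eGFP. A minority of labelled neurons have little dopamine machinery, and isolation enriches them, probably because the classical neurons survive poorly. The pooled RNA then understates dopamine transcripts.

In both cases, the label has a second owner, easy to ignore until circumstances make it common.

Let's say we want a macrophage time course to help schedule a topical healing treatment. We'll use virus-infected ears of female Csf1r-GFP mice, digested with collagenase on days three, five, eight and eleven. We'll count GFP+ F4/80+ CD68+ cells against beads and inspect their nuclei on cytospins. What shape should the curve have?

Across those days the infiltrate changes, so time can do for us what mutation did in the heart and sorting did in the brain. The analogy can't tell you who turns up, or when. You have to know that Ly6C+Ly6G+ cells are scarce early, increase from about day five and can predominate after day seven. Expect a curve that is slightly too high at first and potentially far too high later. You could time your treatment to the wrong cell's peak.

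These latecomers are unlikely to be monocyte-derived, yet they can carry all three markers and look mononuclear. So add Ly6C and Ly6G on every sampling day. Choose clone 1A8, since anti-Gr-1 sees both molecules. Among CD11b+ singlets, with lymphocytes removed, split on Ly6G before reading anything else. Check doubtful populations in separate CX3CR1 reporter mice, plot two curves, and schedule from the marker-positive cells that lack Ly6G.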